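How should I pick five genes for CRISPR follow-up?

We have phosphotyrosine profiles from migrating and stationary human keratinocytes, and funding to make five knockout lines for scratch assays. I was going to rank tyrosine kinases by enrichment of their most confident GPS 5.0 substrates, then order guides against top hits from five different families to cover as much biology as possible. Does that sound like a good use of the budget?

Rebuild the ranking starting from the 15% false-positive setting, and check how much your candidates' substrate lists overlap before ordering guides. With GPS 5.0 tyrosine models, keeping only the most confident calls increases overlap, including across families. Your five apparently independent hits could all rest on the same phosphosites.

Take proteome-wide predictions for known phosphotyrosines at 15%, 9% and 4%. Connect two kinases whenever their shared sites make up about half or more of their combined distinct sites. Use the setting that leaves the fewest kinases connected while covering enough of your data, and rerun enrichment there.

Treat each remaining cluster as one hypothesis. Spread your knockouts across separate hits, or deliberately spend several resolving one strong cluster, since its top-ranked member need not be the responsible enzyme.

To check for a common core, drop the sites assigned to the most kinases and see whether the links disappear. Also check whether those sites appear in unusually many databases. That would suggest study bias, though its role as the cause is unproven. Even well-separated predictions can be wrong, so measure the predicted sites in your knockouts.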